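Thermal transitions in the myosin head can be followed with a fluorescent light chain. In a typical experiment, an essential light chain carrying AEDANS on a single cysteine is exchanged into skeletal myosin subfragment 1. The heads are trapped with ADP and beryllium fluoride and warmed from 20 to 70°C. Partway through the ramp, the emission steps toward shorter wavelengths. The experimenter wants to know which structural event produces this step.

Begin by recording spectra of the labelled light chain, both free and bound, without heating. Although a blue shift suggests burial, the free chain supplies its own environment for the dye and can emit a few nanometres bluer than the bound chain. Release alone can therefore produce the step. Evidence for this direction is limited, so measure it for each labelling site. If the spectra match, release alone cannot be the explanation.

Next, excite at 365 nm and follow I450/I535 while heating the complex and the free chain separately. A flat trace for the free chain suggests that the step requires the complex. Repeat the melt with an equal mass of αB-crystallin, which delays aggregation and should leave a release step in place. Cool aliquots taken during heating, spin them at 140,000 g for 20 minutes, and look on gels for light chain that stays soluble after the heavy chain pellets.

Finally, assign domains by calorimetry and tryptophan fluorescence at the same heating rate. Agreement supports probable release as the regulatory domain melts, without establishing which happens first.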